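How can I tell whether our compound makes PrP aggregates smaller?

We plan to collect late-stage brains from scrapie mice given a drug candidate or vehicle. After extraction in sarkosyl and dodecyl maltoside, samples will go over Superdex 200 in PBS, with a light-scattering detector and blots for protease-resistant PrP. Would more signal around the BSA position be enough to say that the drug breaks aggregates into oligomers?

Make sedimentation velocity your endpoint. For both groups, put the extract and its column peak on 4–48% iodixanol gradients, with sample density adjusted to that of the top layer. Include standards spanning 15–665 kDa and centrifuge for 1 h at 4 °C and 200,000 × g.

The trouble with PBS is that large prions can cling to the column when detergent is absent. This happens with a hamster strain, which appears around BSA, and a mouse strain, which comes out a little sooner. Extra late signal could therefore reflect stickiness with no shrinkage at all. Micelles also give a strong scattering peak there, so inject your detergent mix at the sample's concentration and exclude whatever it reproduces.

Experience is mixed across labs, so establish how your vehicle brains behave first. Match disease stage too. Small oligomers can be the main form after in vitro amplification, and some groups see this early in infection.

Conclude that the compound favors smaller aggregates only if PrP from treated mice reproducibly sediments more slowly than PrP from controls.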